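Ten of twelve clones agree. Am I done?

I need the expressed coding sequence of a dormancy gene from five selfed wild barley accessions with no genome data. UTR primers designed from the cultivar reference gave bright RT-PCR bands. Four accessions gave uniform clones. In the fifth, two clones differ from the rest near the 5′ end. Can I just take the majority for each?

Not yet, because another forward primer could give another majority. Selfed plants can carry duplicated first exons whose transcripts have different 5′ UTRs and amplify very unequally, however bright the band.

Run all five accessions, including the uniform ones, with two non-overlapping forward primers, one near the start codon and one farther up the UTR. Use separate tubes and the same reverse primer, and count a dozen clones from each. Wherever results conflict or a variant recurs, as yours may already, sequence the genomic locus and upstream DNA to identify each transcript's source before choosing.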